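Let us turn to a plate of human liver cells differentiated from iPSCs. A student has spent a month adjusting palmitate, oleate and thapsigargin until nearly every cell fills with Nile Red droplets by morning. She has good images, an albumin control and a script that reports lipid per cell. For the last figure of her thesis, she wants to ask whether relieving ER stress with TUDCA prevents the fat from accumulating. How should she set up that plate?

She should first turn the palmitate down, testing 0, 50, 100 and 200 µM with oleate fixed. Rescue that is plain at the bottom two loads can vanish at the top, so her brightest condition could wrongly dismiss ER stress. Each load needs fatty acids with and without thapsigargin, each with and without TUDCA. Subtract the matching fatty-acid-only signal, and you see what thapsigargin actually added. Then ask how much of that increment TUDCA removes, starting at the lowest load with a clear increment. Her own series must locate that load, because cell lines may differ.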